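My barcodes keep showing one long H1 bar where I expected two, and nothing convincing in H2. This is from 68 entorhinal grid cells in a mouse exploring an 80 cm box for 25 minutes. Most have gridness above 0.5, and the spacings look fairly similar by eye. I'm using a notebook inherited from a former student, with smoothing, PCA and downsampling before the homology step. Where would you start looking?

I'd start with the notebook's PCA setting. Two or three components can flatten a torus into a ring, so keep six. Also try z-scored rates, roughly 50 to 100 ms smoothing, running periods only and about 1,200 points selected by density, since outliers destroy H2. Before that density step, keep the 15,000 most active time bins, as random sampling can hide a recorded torus.

Next, plot spacing against orientation from the autocorrelograms and keep one cluster, because modules are easily confused by eye. Check that phases cover the unit cell. Spacing above roughly 60 cm could also leave one loop poorly sampled in your box.

The quickest discriminator is to simulate 68 Poisson grid cells with matched tuning along your trajectory and run the notebook. Try random bins here too, since picking active ones concentrates Poisson noise. If both fail, add cells and enlarge the box separately to see which rescues it. If neither does, suspect the notebook. With only 68 cells, missing H2 is unsurprising.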